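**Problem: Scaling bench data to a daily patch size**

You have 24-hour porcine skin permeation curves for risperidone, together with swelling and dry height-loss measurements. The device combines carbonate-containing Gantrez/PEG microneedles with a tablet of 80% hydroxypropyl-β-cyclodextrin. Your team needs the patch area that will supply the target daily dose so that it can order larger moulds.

Scaling straight from these curves could give you a correctly sized patch that deposits broken needles with each application.

**Cause:** High loads of this cyclodextrin can detach Gantrez/PEG tips during a day in skin. Neither permeation curves nor dry measurements establish that the needles survived. The extent of loss is poorly characterised, so measure it yourself.

**Check:** Postpone the order and repeat the full application, using your tablet beside a matched glucose version. Magnify each array and skin site before cleaning, looking for stumps that line up with material in the pores. Express missing tips as a percentage of the starting needles in each replicate. Failures under both tablets suggest faulty curing, excessive swelling or rough handling.

**Fix:** When only the cyclodextrin tablet causes failures, move to PVA/PVP. Dry a cast aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid, all by weight, then bake for three hours at 130 °C. Confirm clean removal and remeasure permeation. Estimate area as the target daily dose divided by that pairing's 24-hour delivery per square centimetre.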